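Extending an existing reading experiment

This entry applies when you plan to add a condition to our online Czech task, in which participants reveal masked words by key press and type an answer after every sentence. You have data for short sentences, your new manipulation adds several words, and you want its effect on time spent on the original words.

Your new sentences are longer than the baseline's. In this Czech task, groups reading lengthened sentences spend about a quarter less time on unchanged words, for reasons still unsettled.

1. Set the old baseline aside, because that gap would pass for your effect.
2. Pilot short against long sentences without the manipulation, randomizing readers concurrently to isolate length.
3. If the confidence interval excludes a meaningful gap, keep your design and run its conditions together.
4. Otherwise, first try matching total length and collecting a concurrent baseline, so that neither length nor testing period separates conditions.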